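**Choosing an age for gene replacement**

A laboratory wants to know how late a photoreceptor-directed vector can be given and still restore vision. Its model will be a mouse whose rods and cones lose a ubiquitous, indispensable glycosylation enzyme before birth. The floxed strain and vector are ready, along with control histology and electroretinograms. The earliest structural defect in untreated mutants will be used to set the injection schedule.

The vector will restore the enzyme only in photoreceptors, although every tissue needs it. Any deletion elsewhere therefore creates damage that treatment cannot reach.

The 12-kb promoter Crx-Cre, an obvious candidate, also acts in the pigment epithelium and parts of the brain. With an essential gene, it can cause whorled retinas, stunting, and premature death. Failed rescue could then be misread as treatment given too late. Electroretinograms offer no warning, because photoreceptor deletion alone can also suppress them.

Build the model with the 219-kb BAC-Crx-Cre instead. Verify the construct, use a tdTomato reporter to establish that the epithelium is spared, and demonstrate enzyme loss by staining sections. Examine layering and nascent discs at postnatal day 9, then count surviving nuclear rows near day 17. An orderly retina in a thriving pup may still lack outer segments. Schedule injections so that expression begins before, during, and after the first defect in this model.

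Support for the driver preference is limited to one gene pair, so inspect each new model for whorls and poor growth.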